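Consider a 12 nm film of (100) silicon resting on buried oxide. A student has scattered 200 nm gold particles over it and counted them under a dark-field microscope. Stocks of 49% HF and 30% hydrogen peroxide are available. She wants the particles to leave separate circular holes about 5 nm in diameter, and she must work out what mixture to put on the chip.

Gold uses peroxide to oxidize adjacent silicon, which HF removes. In a thick wafer, fresh silicon always lies below, and ρ = [HF]/([HF] + [H2O2]) above 0.7 ordinarily gives straight pores.

Here the diameter-to-thickness ratio is about 17, well above 1.1, so the opening's width limits itself. Its length need not. Once oxide is reached, the remaining silicon lies sideways, and ample oxidant presumably drives the particle into it. Thus 0.15 M peroxide can produce slits micrometers long despite a ρ near 0.99.

Roundness therefore calls for scarce oxidant, in practice about 20 mM, at which particles detach and leave 4–5 nm pores. The stocks are approximately 29 M HF and 9.8 M peroxide. Fresh water, HF and peroxide at 160:320:1 by volume give:

[HF] = 29 × 320/481 ≈ 19 M

[H2O2] = 9.8/481 ≈ 0.020 M

Apply 10–20 µL for a minute, protecting backside oxide and observing full precautions for potentially lethal HF. Because the mechanism is unproven, check wide SEM fields and halve only the peroxide if slits occur.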